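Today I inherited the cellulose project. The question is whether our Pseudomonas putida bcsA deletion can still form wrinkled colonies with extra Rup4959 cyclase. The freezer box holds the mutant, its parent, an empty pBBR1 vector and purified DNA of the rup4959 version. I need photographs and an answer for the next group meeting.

Having DNA ready makes electroporation tempting, but it reportedly rearranges this construct, which could fake a cellulose requirement. Conjugation apparently spares it. That evidence is thin, so I will inspect the plasmids too.

I will filter-mate both strains with an E. coli donor and pRK600 helper, include empty-vector crosses, and score at least 50 exconjugants apiece after 48 hours at 30°C. If the mutant looks smooth, I will sequence its entire plasmid, cure it, repeat the mating, and score 50 more. I will blame bcsA only if smoothness persists and complementation restores wrinkles.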